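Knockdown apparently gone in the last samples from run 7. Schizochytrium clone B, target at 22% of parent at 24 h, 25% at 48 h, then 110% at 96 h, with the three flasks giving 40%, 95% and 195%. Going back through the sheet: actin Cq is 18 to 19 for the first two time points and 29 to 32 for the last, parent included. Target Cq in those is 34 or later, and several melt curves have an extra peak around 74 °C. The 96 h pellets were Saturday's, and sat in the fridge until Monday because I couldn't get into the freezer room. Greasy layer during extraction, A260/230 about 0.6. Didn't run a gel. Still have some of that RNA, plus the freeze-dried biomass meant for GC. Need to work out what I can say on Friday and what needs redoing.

The 96 h result is unusable, so I can't conclude that knockdown was lost. Actin shifted by over ten cycles, parent included, probably from degradation in the fridge plus extraction carryover. The 74 °C peak is probably primer dimer.

1. I'll run leftover RNA on a gel beside a 48 h sample, and repeat the RT neat and at 1:10. Smearing means degradation, while an unchanged or earlier Cq after dilution means inhibition.
2. If it's intact, I'll clean it up and retest. Otherwise I'll try spare freeze-dried biomass, if promptly frozen, with TRIzol and a spin to remove fat.
3. Failing that, I'll repeat the run, freezing pellets immediately and arranging freezer access beforehand.

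On Friday I can report 75 to 78% knockdown through 48 h, with 96 h undetermined. Silencing in Schizochytrium can partly fade late in a culture, so I need a good 96 h sample before saying it held.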